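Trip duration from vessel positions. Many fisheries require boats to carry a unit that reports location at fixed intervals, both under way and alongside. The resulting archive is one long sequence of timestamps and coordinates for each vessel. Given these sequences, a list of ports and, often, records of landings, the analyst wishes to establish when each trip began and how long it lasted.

A reporting requirement does not guarantee reports. Around one trip in eight can be missing its opening or closing port record, so polygon crossings may mistime or combine trips. Labelling the gaps does not separate them.

After removing impossible speeds, assign each port a zone, up to about 10 nautical miles in radius where no fishing or through traffic occurs. Then evaluate every nearby gap:

spare time = gap − (d1 + d2)/v.

Here d1 and d2 are the preceding and following distances to port, and v is transit speed. A call is inferred when the vessel was approaching, is next seen leaving, and had time to stop. Fit thresholds to known trips at each port, and seek a matching, physically reachable landing.

Carry each boundary to the dock, using distance over speed in small zones and mean gap-free transit times, by port and direction, in large ones. Remove fragments of about four records or fewer. The gain over polygons alone has not been measured directly, so check both against observer times where possible.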